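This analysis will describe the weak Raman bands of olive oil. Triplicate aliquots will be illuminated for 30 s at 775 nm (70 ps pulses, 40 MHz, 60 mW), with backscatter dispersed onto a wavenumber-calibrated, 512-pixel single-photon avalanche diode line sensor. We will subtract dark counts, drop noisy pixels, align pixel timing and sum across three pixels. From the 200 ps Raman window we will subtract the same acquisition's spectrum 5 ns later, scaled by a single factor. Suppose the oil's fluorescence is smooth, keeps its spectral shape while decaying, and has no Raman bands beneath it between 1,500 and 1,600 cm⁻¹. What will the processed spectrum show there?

Between 1,500 and 1,600 cm⁻¹, the processed spectrum should be a flat baseline near zero, with random counting noise and no reproducible peaks.

Pixels do differ in sensitivity, and this will put a fixed ripple on the raw fluorescence that could resemble weak bands. However, the early and late spectra come from the same pixels in the same acquisition. A pixel that reads 5% high does so in both windows. Since the fluorescence keeps its shape as it decays, one scale factor matches the late spectrum to the early one at every pixel, and subtraction removes the fluorescence together with its ripple. Sensitivity differences then only multiply whatever Raman signal remains, and in this interval there is none. Dark subtraction and removal of noisy pixels deal with the additive detector background.

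Shot noise from both windows will remain, with its relative size reduced by summing three pixels. Small wiggles will therefore vary among the triplicates, and their scatter gives a local noise floor for judging weak bands nearby.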